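Dear student,

Things often keep their appearance while failing at their job, because the job asks more of them. After some drugs, Leishmania parasites still fluoresce and keep out a death stain, yet their cultures mostly fail to regrow. Those signals need only retained protein and an intact membrane, whereas recovery needs cell division.

Engineers meet this with tiny channels cast in a polymer that softens in water. Fresh from the mold they look ideal, but soaking and sealing take away much of their depth. In both cases, judging by appearance makes us too optimistic.

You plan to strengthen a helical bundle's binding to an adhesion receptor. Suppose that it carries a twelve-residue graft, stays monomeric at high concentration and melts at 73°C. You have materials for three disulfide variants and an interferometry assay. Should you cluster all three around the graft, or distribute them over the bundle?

Clustering takes the scaffold's good condition as proof that it does its work. Any such shortcut misses failures in the steps left unobserved. Heat resistance is your intact membrane or crisp channel, and holding the graft in its binding shape is your regrowth or flow. The helices may be slightly askew, in which case you would settle for a small gain with a large one available.

Distribute them. Even in so stable a parent, a disulfide confined to the distant scaffold can improve affinity more than tenfold and outperform local ones. Tying stiff helices at one end probably repositions the other, though we have few examples. Put one across the far ends of the graft-bearing helices, one near the junctions, and one between the graft and the remaining helix. Expect that any might change affinity, measure each beside the parent, and choose by binding and off-rate.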